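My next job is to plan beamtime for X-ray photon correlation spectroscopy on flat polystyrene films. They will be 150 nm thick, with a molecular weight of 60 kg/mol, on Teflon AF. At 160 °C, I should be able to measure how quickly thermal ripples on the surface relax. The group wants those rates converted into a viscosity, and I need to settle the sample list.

These ripples relax by capillary flow through the film, so the bottom boundary matters. Polystyrene is known to slip on Teflon AF when steps level slowly, with a slip length rising from tens of nanometres for short chains to about 350 nm for long ones. Thermal ripples are a different measurement, so that gives me a reason to check.

For wavelengths much longer than the thickness h, weak-slip theory gives a rate Γ = (v/3)q⁴(h³ + 3bh²). Here q is the wavenumber, v is surface tension divided by viscosity, and b is the slip length. Both unknowns multiply the same q⁴, so more wavenumbers in that range won't separate them. If b is around 200 nm, ignoring it would make my viscosity about five times too low.

I need an identical film on uncoated silicon with the same thermal history. Its rates give v with b = 0. At matched q, thickness and temperature, I can then estimate b = (h/3)(Γ_coated/Γ_Si − 1).

I'll add that reference to the list, take the viscosity from it, and allow for faster relaxation on the coating.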